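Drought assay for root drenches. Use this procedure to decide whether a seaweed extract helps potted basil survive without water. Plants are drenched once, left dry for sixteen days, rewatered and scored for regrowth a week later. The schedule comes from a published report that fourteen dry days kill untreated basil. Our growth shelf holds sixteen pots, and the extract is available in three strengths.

1. Randomize eight pots to plain water and eight to one strength, expecting some controls to live. The published claim could rest on one plant, and two extra dry days do not confirm it.
2. Find how many untreated plants the source tested. After n deaths and no survivors, survival could still reach 1 − 0.05^(1/n) at 95% confidence, or 63% for three.
3. Compare your groups with Fisher's exact test, which here detects only very large effects. A few green pots beside one dead control would not show protection, because chance readily produces that.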